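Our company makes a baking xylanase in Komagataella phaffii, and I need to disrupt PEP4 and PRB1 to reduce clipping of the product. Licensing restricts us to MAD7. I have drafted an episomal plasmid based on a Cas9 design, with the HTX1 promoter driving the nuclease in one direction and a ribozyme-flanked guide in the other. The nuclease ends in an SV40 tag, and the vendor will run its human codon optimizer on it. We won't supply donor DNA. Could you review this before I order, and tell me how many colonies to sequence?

Change the nuclease order first. Human codons with an SV40 nuclear localization signal (NLS) serve Cas9 well in this yeast, but with MAD7 they usually give almost no mutants. The NLS from the host's Set7 protein generally works far better. Even with Set7, different human optimizations can differ about fourfold in editing, so choose the exact coding sequence and NLS as a pair.

1. Order full-length MAD7 without its stop codon, followed in frame by the K. phaffii Set7 NLS and a stop codon. Remove SV40, because the benefit of stacking signals is unknown.
2. Copy, base for base, a human-optimized sequence already validated with Set7, and forbid vendor reoptimization. If you cannot get one, compare several versions or use the developer's E. coli-optimized gene, which also works well with Set7. Avoid switching to K. phaffii codons, which can leave the Set7 fusion ineffective.
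3. Use the guide scaffold that the developer designates for E. coli. This choice matters less.
4. Pilot against GUT1 alongside empty vector. Count transformants, score 40–70 random colonies for poor growth on glycerol, and sequence several. If editing is low, revisit the NLS and coding sequence as well as the guide. If transformants are scarce relative to empty vector, suspect toxicity.
5. Try several guides for each protease gene, since difficult targets can defeat most guides. Measure the edited fraction p at each locus by sequencing.
6. Size the screen using 1 − (1 − p)^n, the chance of at least one mutant among n colonies. Ten colonies give about 34% at p = 0.04 and near certainty at p = 0.6. Keep clones with confirmed frameshifts.

The evidence behind these design choices comes from one locus in one vector system, so let your pilot decide whether the construct is ready. Expect your protease genes to be potentially harder than GUT1.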